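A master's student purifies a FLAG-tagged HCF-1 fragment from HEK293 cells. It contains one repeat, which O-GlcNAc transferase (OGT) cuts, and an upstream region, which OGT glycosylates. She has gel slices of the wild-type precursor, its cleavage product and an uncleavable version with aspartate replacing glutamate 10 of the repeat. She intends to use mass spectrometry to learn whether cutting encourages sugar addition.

Her uncleavable version retains an intact docking site for the enzyme that performs both reactions.

**1. Why might this version mislead her?**

Losing the glutamate tightens binding to OGT carrying UDP-GlcNAc. The enzyme probably lingers on a repeat it cannot cut, lowering upstream glycosylation even if cleavage is irrelevant. Trapping in cells remains an inference, but she can check binding in vitro with UDP-GlcNAc. Using UDP or no cofactor hides the difference.

**2. What should she build?**

She should disrupt docking by replacing threonines 17, 19, 21 and 22 with alanines while retaining glutamate 10, and separately delete the repeat. Both spare the upstream region's own recruitment of OGT. A blot should confirm that neither is cut.

**3. How should she read the spectra?**

She should express each glycoform of one upstream peptide as a fraction of all its forms, unmodified included. Matching distributions in precursor, product, docking mutant and deletion argue that cleavage contributes little. A decrease with aspartate alone indicates an artifact, whereas a shift in both new constructs could mean lost cleavage or lost recruitment.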